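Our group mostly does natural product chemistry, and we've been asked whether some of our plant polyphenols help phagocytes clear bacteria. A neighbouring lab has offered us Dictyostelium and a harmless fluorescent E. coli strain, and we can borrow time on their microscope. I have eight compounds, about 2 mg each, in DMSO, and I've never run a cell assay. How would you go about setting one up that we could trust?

I would film amoebae eating the bacteria and measure the time from engulfment to loss of fluorescence. Ask your neighbours to train you, and get untreated cells behaving reproducibly before spending any compound.

1. Grow the amoebae in HL5 at 22 °C. Check that the bacterial label is GFP, since mCherry persists in phagosomes.
2. Time untreated cells first, since fading within about five minutes leaves little room to see improvement. Denser cultures can be slower, though this needs checking with your E. coli. Try 0.7, 2, 3.5 and 5 million per ml, and always harvest at the lowest density giving a median of roughly 15 to 20 minutes with normal feeding. Hits may apply only at that density.
3. Freeze single-use 10 mM stocks, protected from light. Start at 1, 10 and 30 µM, with DMSO matched at 0.3% throughout.
4. Test each compound on amoebae alone for rounding, and on bacteria alone for killing and fluorescence changes. Polyphenols can quench, precipitate and generate peroxide, so dilute them freshly.
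5. Wash both organisms into antibiotic-free phosphate buffer. Settle amoebae from one flask in glass-bottomed wells, pretreat for 30 minutes, and add about five bacteria per cell.
6. Image every 30 seconds for two hours at 22 °C with minimal light. Include DMSO alone and a slow-killing control, such as a kil1 mutant.
7. Score uptake and at least 30 ingested bacteria per condition, blind, on three separate days. Compare survival curves, treating days as replicates.

Screen at the highest harmless dose first to save microscope time. Confirm hits by colony counts, because fading is only a proxy for death, and repeat with catalase to check for peroxide artefacts. A plate reader is quicker for larger screens but more prone to optical interference. Any claim about human immunity will need macrophages.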